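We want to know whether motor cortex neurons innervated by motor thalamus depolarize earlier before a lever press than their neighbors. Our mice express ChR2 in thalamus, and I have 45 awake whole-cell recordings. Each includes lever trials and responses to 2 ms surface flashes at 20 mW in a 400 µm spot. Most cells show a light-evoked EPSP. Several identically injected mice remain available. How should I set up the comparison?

Calibrate an EPSP latency cutoff in the remaining mice with tetrodotoxin (TTX) alone, and use it to group your 45 cells. Counting every responder as innervated would mix in cells driven through local relays and could hide a timing difference.

Record about 15 neurons at matching depths with your existing flashes, keeping conditions as similar as possible. Measure onsets, apply 1 mM TTX topically, verify that current steps evoke no spikes, and stimulate again. Under light this strong, direct EPSPs remain in vivo and indirect ones drop out. You can omit the convulsant 4-AP that slice recipes require. Avoid slice doses of TTX, which might spare deep relays.

Confirm in a few cells that 20 mM NBQX with 30 mM AP5 removes what remains, and exclude cortical opsin-positive somata histologically.

Choose the baseline latency that best separates survivors from the others, expecting about 5 ms. Then compare pre-press depolarization times, labeling the slower group "no detectable direct input." If calibration latencies overlap substantially, you will need new behavioral recordings that each end with TTX.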